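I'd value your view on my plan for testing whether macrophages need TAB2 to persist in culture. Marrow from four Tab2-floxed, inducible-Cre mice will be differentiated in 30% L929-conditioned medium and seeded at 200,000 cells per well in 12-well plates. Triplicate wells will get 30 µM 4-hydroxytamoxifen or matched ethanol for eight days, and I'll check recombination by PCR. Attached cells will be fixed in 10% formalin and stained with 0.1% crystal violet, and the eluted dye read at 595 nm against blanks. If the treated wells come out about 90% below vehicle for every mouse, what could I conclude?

The 30 µM 4-hydroxytamoxifen is what catches my eye. Inducible Cre in cultured macrophages usually needs only about 0.1 to 1 µM, perhaps 2 µM, so you are well over tenfold above the usual dose. At tens of micromolar, this lipophilic amine accumulates in lysosomes, disturbs membranes and mitochondria, and kills many cell types regardless of oestrogen receptors. Serum will bind some of it, but I wouldn't count on that protecting the cells for eight days.

Could that produce a loss as large as 90%? Yes, quite easily. Crystal violet measures what remains attached, so death, detachment and stalled growth all lower the reading, exactly as a need for TAB2 would.

Does anything in the design separate the two? The ethanol wells control only for solvent, and every well with the deletion also has the drug. PCR would confirm recombination in the surviving cells without telling you why the others disappeared. Agreement among four mice doesn't help either, because drug toxicity would be just as reproducible.

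So you could conclude that the treatment greatly reduces the attached macrophage population, but you couldn't attribute that to losing TAB2. You might well see the same result with wild-type marrow.

I would first titrate from about 0.1 to 1 µM and choose the lowest dose that deletes efficiently, giving it for two to four days and then washing it out. Alongside the floxed cells, treat macrophages carrying the same inducible Cre but unfloxed Tab2, each genotype with its own vehicle wells. That covers both drug toxicity and damage from activated Cre. Check TAB2 protein loss by blot before the cells start disappearing.

If the floxed cells are then lost while the Cre-only cells stay healthy, you will have good evidence that macrophages need TAB2 to persist under these conditions.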